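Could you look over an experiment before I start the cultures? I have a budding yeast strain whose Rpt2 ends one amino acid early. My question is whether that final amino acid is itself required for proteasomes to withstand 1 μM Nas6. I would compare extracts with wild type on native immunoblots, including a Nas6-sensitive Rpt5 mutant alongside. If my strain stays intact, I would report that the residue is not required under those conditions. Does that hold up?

Yes, your strain is the right one. Trouble arises when resistance after a one-residue deletion is taken to mean that the entire tail is dispensable. For Rpt2 that inference fails, since deleting all three HbYX residues reveals dissociation. You are asking about the terminal residue itself, and your allele removes exactly that.

Prepare the three extracts side by side in 50 mM Tris-HCl pH 7.5 with 5 mM MgCl2, 10% glycerol and 1 mM ATP. Give aliquots 0, 0.1 or 1 μM Nas6 and resolve them on 4% native gels. Stay with immunoblotting, because peptidase activity alone can understate assembly. Include an aliquot protected with ATPγS before Nas6 goes in. For a negative control protein, choose Rpn14, as Hsm3 takes apart even wild-type proteasomes.

Read the Rpt5 lanes first to confirm that the Nas6 works. If they show dissociation and your Rpt2 strain matches wild type, report that the final residue is not required for resistance at this dose.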